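Patch clamping is meant to record the currents crossing a single cell's membrane. To get single cells, workers normally pipette them apart in fresh medium. In the engineered BeHAPe line, probably because of an accidental mutation, this raises membrane swellings that obstruct the electrode, though the parent line is unharmed.

Bacteria are used to carry reporter genes into cotton seedlings so that promoter activity can be read. The strains giving most signal, for reasons unknown, also stir up most wound-responsive transcription, which can be confused with the plant's normal regulation.

The mechanisms differ, but in each case getting cells ready disturbs what is then observed.

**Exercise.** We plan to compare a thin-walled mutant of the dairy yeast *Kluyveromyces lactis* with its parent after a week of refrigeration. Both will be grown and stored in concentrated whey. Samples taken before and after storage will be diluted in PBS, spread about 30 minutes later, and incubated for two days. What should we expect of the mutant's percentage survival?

**Solution.** Potentially fragile cells change surroundings on their way to being measured, and any resulting injury will be attributed to the condition under study. The mutant resembles the engineered line, and PBS its fresh medium. As with cotton, the assay adds a stress to the one that interests us.

The mutant's raw counts may therefore be low. Its percentage could err either way: downward if storage makes cells more fragile in buffer, upward if it toughens them. We could misjudge the wall's importance in the cold.

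This needs testing in *K. lactis*. The precedent is trehalose-deficient *Candida albicans* tps1Δ, which loses viability in PBS, apparently through hypoosmotic shock, with no guarantee that dividing by untreated counts removes the error. Dilute fresh and stored samples of both strains into PBS, their whey medium and 1 M sorbitol. Hold for 30 minutes, plate, and divide each count by the whey count. Keep PBS only if recovery is unaffected throughout. Otherwise, use sorbitol for both strains if it recovers them well, and plate promptly.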